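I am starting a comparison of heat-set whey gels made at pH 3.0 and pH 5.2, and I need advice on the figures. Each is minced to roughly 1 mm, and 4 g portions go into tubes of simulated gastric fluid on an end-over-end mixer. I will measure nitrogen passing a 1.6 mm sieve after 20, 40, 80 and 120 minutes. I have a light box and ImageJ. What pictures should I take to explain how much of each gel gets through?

Most people would begin by diluting the fresh mince and teasing it apart for a tidy picture. That could make your gels look identical even though they sieve differently. Whey mince made at pH 3 is sticky, and its clumps can withstand tumbling and stay on a mesh that equally fine, nonsticky mince passes. Your main picture must show the digest as the sieve receives it.

1. For reference, photograph each starting mince both as it is and dispersed.
2. Allow separate tubes for imaging and sieving at every time, with replicates and gel-free blanks.
3. Pour each imaging tube gently into a wide dish on the light box and shoot immediately, including a ruler. Use no water, stain, rinse or brush. Then tilt the dish and note which pieces stay joined.
4. In ImageJ, leave watershed off so that each clump remains one object. Convert areas using d = 2√(area/π), and plot the share of area belonging to objects over 1.6 mm.
5. Only then dilute and disperse the dish contents for a second picture. Suspect clumping when the ratio of intact to dispersed area-weighted median diameter exceeds one beyond replicate variation. Your pH 5.2 gel, if nonsticky, indicates the contribution of chance overlap.
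6. Pass the companion tube through the sieve and photograph what remains before a minimal, fixed rinse. On spare tubes, see whether additional rinsing sends more through.
7. Compute passage as 100 × blank-corrected filtrate nitrogen / initial gel nitrogen. Weigh aliquots without delay, or evaporation may give values over 100%.
8. Track free amino groups and pH. The pH 5.2 gel can raise the digest pH and slow pepsin, yet still pass readily.

Retained material that breaks into pieces under 1.6 mm indicates clumping, so a late gain in passage need not mean more proteolysis. Retention also depends on mixing and may disappear with more vigorous agitation.

Support for this explanation is thin and mainly visual, and the two-picture comparison is untested. Pilot one time point first.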